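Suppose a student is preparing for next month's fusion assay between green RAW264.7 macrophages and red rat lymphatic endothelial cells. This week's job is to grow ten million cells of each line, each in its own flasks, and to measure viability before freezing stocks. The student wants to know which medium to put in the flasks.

1. What would most people reach for first?

They would choose each line's usual growth medium with serum, which supports proliferation.

2. When does that choice cause trouble?

It matters when the partners share a well and double-positive cells are wanted. RAW264.7 and at least one rat lymphatic line give very few in 10% FBS, so those assays follow overnight attachment with five days in serum-free DMEM containing 1% BSA.

3. Does that apply this week?

No. The lines occupy separate flasks and only need to multiply. The student should expand both in serum as usual.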